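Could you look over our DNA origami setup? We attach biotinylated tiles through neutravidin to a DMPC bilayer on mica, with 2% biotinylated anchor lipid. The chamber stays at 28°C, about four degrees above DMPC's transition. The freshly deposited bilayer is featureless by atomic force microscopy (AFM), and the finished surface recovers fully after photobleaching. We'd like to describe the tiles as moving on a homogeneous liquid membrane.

Scanning bare lipid is customary, but it misses anything that coupling creates. This close to melting, neutravidin may induce gel nanodomains, which anchors bypass to give full recovery. Take 3 µm AFM scans at 28°C before and about an hour after adding your normal neutravidin dose. Check whether new patches vanish reversibly on warming, since protein clusters could mislead you. Also compare diffusion with a matched, fully fluid reference, remembering that lipids differ in viscosity. The evidence comes only from DMPC/DPPC mixtures, so test your surface before claiming homogeneity.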